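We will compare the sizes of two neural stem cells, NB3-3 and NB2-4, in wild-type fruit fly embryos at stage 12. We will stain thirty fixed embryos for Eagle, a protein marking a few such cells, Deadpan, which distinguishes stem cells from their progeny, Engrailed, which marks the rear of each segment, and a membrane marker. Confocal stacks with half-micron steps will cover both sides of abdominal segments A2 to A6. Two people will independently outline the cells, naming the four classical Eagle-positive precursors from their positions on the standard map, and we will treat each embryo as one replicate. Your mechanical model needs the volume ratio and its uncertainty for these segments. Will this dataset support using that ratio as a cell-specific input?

The ratio is only cell-specific if the two cells are named correctly. The four classical Eagle-positive precursors are NB2-4, NB3-3, NB6-4 and NB7-3. The last two lie in the Engrailed domain, so they can be set aside directly. Abdominal NB6-4 divides early into glia and may no longer appear as a stem cell, but its absence would not disturb naming outside that domain. Deadpan then separates the remaining pair from their Eagle-positive progeny. NB2-4 normally lies anterior and lateral to NB3-3, and the Engrailed stripe supplies a local reference as the germ band retracts. Position therefore has to settle only a choice between two cells, within segments that share the same basic pattern.

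Optical sampling could matter if the cells spanned only a few sections. A neuroblast roughly eight to ten microns across spans sixteen to twenty half-micron steps, which is ample for outlining with a membrane marker. Fixation shrinkage and axial distortion affect absolute volumes, but neighboring cells at similar depths are scaled by nearly the same factor, which cancels on division. Independent outlining will show how much boundary judgment contributes.

Cell size also changes with each division, so a single fixed pair could be unrepresentative. However, five segments on two sides of thirty embryos provide up to three hundred pairs, caught at varied points in their cycles. That averages over division phase and gives a mean appropriate to stage 12.

Those pairs are not independent, but treating the embryo as the replicate accounts for this. If embryo-level ratios varied by twenty percent, for illustration, the standard error would be twenty divided by the square root of thirty, or under four percent. The corresponding 95 percent interval would extend about seven or eight percent either way.

The dataset is likely to support the ratio and its uncertainty as a cell-specific input for A2 to A6 at stage 12. None of these concerns warrants a change, and the work should go ahead as planned.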